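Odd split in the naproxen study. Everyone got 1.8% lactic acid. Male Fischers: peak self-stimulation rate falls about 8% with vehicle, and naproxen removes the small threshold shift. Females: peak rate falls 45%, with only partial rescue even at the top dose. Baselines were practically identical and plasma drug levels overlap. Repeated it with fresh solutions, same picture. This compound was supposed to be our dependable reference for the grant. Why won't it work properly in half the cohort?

Most likely, naproxen faces a much bigger challenge in the females. Female Fischers can need only about a third of the male acid concentration for a similar fall in peak rate, even with identical baselines. That difference doesn't hold everywhere, so check it with a concentration series in each sex. As it stands, you are comparing rescue of a mild deficit with rescue of a severe one. Matching plasma levels, plus the repeat, make exposure or bad solutions unlikely explanations.

I would consider these causes, in order:

1. The acid is too strong for the females. Intense stimulation recruits mechanisms beyond prostaglandins, including direct activation of acid-sensitive nerves, so more naproxen won't necessarily help. Run saline, 1.0%, 1.4% and 1.8% in females and find the concentration matching the males' deficit. Check that volume was scaled to weight, since female Fischers are much smaller and a fixed volume would overdose them.

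2. You are comparing different endpoints. Peak rate is sensitive to motor impairment and malaise, and thresholds become unreliable when it collapses. Analyze total stimulations as a percentage of baseline in both sexes, alongside peak rate and threshold, and check whether the female deficit grew with successive acid exposures. If so, space tests at least a week apart and limit their number. Always require recovery to the original baseline, since within-session comparisons hide lasting depression.

3. The top naproxen dose may itself suppress responding in females. Test it without acid, and check for weight loss or dark stools, which would call for stopping and a veterinary check for gut injury.

4. Naproxen may really be less effective in females, but you can only conclude that once the deficits are matched.

The quickest deciding experiment is to give females the matched acid concentration or saline, crossed with vehicle or a dose of naproxen that worked in males, in counterbalanced order. Full rescue of a measurable deficit supports the intensity explanation. If rescue stays partial at a matched deficit, try ketoprofen at 1 to 3 mg/kg, with low-dose morphine as a fallback reference from another class.

For the grant, specify acid concentrations calibrated by sex and analyze the sexes separately. Your male effect is rather small for a dependable positive control, so aim for roughly 25 to 30% depression of peak rate in both sexes. If your protocol permits, step males up toward 5.4% at 1 mL/kg as needed and recheck naproxen, which may rescue less there. Don't give females 5.4%, because one injection may nearly abolish responding and leave it depressed for two weeks or more.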